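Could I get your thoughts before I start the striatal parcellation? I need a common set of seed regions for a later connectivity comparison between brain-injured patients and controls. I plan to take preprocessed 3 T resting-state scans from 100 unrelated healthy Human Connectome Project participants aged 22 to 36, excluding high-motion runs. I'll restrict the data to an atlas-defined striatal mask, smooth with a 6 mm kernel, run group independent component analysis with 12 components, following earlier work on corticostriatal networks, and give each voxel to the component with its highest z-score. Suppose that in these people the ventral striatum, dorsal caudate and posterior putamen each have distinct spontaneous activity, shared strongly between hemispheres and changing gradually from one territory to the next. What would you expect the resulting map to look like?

Let's start with what the algorithm sees. Matching left and right territories share a time course, so they should tend to load on the same component, while territories with distinct activity separate. Could choosing 12 components manufacture the map? It will influence the finer splits, but to overturn the broad layout it would have to override the distinct signals we have assumed, which is unlikely. Smoothing by 6 mm and taking the highest z-score will likewise shift borders and make gradients look sharp without moving the territories' cores much.

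We should also ask whether using identical seeds cancels error in the later comparison. It may not, because atrophy and enlarged ventricles can put more cerebrospinal fluid into patients' caudate seeds. That calls for checking registration and tissue overlap in those scans, but does not affect this healthy map.

We should expect largely bilateral, roughly mirror-symmetric and mostly contiguous parcels, separating ventral striatum, dorsal caudate and posterior putamen, with further subdivisions and transitional parcels between them. A few components may be one-sided or win few voxels. Borders will look crisp but be the least certain parts, so we can use the parcels as common seeds without treating them as twelve natural compartments.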